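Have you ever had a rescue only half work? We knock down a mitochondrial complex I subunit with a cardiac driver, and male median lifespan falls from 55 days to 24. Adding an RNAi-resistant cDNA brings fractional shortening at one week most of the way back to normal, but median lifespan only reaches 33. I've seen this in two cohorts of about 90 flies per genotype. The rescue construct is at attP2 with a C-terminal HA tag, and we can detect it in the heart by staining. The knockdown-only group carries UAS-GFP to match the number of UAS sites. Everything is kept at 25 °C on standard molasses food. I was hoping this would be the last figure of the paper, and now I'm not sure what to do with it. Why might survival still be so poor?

Most likely the rescue is good enough for a young heart but doesn't last, or doesn't reach every affected tissue. Partial rescues are common, and yours is reproducible. I'd consider these causes in order:

1. The construct may supply too little functional protein, since HA staining doesn't prove assembly into complex I. Measure shortening and rhythm at three to four weeks, when these flies start dying. If they have declined, try an untagged cDNA or stronger expression.
2. The deaths may originate outside the heart. Check the driver with UAS-GFP, especially in nephrocytes and gut, and repeat with a second cardiac driver. Hand drivers also act in the wing hearts, so if you use one, check the rescued flies for blistered or torn wings, which may trap them in food. If you find damage, repeat with both wings clipped from every group on the day of eclosion.
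3. The hairpin may have an off-target effect that the cDNA can't correct. If a nonoverlapping hairpin gives similar heart defects but better survival, use that one.
4. The cDNA or its background may shorten life. Run the driver with the cDNA alone, and backcross or lower expression if those flies die early.

Start with the older hearts and the cDNA-only lifespan, since together they best narrow things down. If those are normal, concentrate on the second and third causes.

You can still use the figure. Show both cohorts, test rescue against both knockdown and control by log-rank, and report substantial recovery of early cardiac function with partial recovery of survival. Just avoid attributing the whole lifespan deficit to the heart.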